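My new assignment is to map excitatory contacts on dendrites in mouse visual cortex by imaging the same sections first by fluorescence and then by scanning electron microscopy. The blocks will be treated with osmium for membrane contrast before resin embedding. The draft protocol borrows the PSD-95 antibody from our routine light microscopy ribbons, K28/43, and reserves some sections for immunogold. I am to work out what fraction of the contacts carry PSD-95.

I must test the antibody on the osmium-treated blocks themselves before committing to the imaging. K28/43 gives dense nonspecific labeling in osmium-treated mouse cortex, however well it behaves in standard sections. Overlaid on electron micrographs, that signal could make contacts look positive by chance.

I'll cut serial 70 nm sections from a new block and from a proven formaldehyde-fixed, LR White block without osmium. In one session, both will get K28/43, an independent antibody against PSD-95, and anti-synapsin. Brightness won't persuade me. I want puncta next to synapsin that generally continue through two or more sections, and I'll leave out nuclei and lipofuscin.

Should the two PSD-95 antibodies agree at synapses in both preparations, the draft can stand. Should both fail in the new block, I'll need to look at preservation and processing before saying anything about missing synapses. If ours alone fails, I'll screen its siblings on that same block, asking for archived clones if necessary. The ones known to work in osmium-treated mouse cortex are K28/38, K28/74, K28/86 and K28/91.

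Could I save sections by choosing another way? Good blots and conventional immunohistochemistry say little about array tomography. Transfected cells fixed in formaldehyde and embedded in LR White help to thin a long list for standard sections, but I can't rely on them to predict behavior after osmium. Four candidates are few enough to test directly.

Immunogold labeling is usually sparse even with these four, so a contact without particles can't simply be scored as lacking PSD-95.

I'll request the four siblings now, run the pilot, and begin the paired imaging with a clone that shows convincing synaptic labeling in our osmium-treated tissue.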